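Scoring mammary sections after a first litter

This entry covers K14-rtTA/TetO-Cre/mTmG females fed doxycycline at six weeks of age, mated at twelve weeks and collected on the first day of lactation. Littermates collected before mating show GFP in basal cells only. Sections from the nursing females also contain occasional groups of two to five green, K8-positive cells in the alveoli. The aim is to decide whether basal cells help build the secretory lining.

Run never-induced mothers alongside every traced cohort, and treat small luminal clones as probable driver leak unless they exceed that background. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells during pregnancy without doxycycline.

1. Collect controls carrying all three transgenes on day one of their first lactation. This match matters most, because clean virgin glands cannot reveal labeling that begins in pregnancy.
2. Record luminal clones per epithelial area, clone sizes and the labeled luminal fraction in both groups. The evidence for leak is limited and qualitative, so your colony needs its own measurement.
3. Subtract the control mean from the induced mean, with each mouse as one replicate. Only the remainder is attributable to induction, and there may be none.
4. Inspect each clone's basal neighbors. Unlabeled neighbors favor a luminal origin, while labeled ones say little if most basal cells are green.
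5. Follow up any excess, since the pulse may have marked rare luminal cells. Label nearly all luminal cells with a separately leak-tested K8-rtTA driver and look for dilution by unlabeled cells.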